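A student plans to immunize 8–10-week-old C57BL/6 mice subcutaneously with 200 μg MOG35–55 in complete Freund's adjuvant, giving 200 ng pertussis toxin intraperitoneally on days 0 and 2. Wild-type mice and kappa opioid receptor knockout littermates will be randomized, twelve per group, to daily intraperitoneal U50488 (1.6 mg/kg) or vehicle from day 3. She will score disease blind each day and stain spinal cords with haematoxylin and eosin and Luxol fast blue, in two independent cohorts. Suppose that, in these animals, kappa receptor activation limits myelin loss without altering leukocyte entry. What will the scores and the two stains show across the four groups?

MOG immunization sends autoreactive T cells and macrophages into the spinal cord, causing demyelination and ascending paralysis from roughly days 10–14. Haematoxylin and eosin shows the infiltrates, Luxol fast blue shows surviving myelin, and the score reflects the resulting disability. U50488 could in principle act on other targets, but any such effect would also appear in treated knockouts, so the design already tests receptor dependence.

Vehicle-treated wild types should develop typical disease, with infiltrates and pale, demyelinated patches in the white matter. Treated wild types should fall ill at about the same time but have lower peak or later scores and retain more blue staining. The two knockout groups should resemble each other in scores and myelin loss, with no benefit from the drug. They should be at least as badly affected as vehicle-treated wild types, and worse if endogenous dynorphin normally provides some protection.

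Haematoxylin and eosin should show broadly similar infiltration in all four groups. Thus U50488 spares myelin and eases disease only in mice that have the receptor.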